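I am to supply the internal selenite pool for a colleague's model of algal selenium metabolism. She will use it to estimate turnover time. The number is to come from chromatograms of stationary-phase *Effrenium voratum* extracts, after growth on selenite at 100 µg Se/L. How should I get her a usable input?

Her turnover time will inherit my choice of wash. Phosphate leaves less selenite in extracts than plain saline does, with organic selenium mostly unaffected, so one number would hide that dependence.

I'll give paired pellets three cold centrifugal washes in isotonic saline, one with 25 mM phosphate every time and one without. The difference is probably outside selenite, but I can't exclude loss from within. I'll send both values, marking the lower as putative, wash-resistant selenite, and have her run the model with each.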